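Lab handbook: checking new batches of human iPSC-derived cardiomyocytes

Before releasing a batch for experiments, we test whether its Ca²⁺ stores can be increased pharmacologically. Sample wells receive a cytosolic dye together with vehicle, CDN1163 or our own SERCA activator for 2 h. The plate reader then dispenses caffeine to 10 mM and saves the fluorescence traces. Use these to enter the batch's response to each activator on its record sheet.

Setting the positive control to 100% is customary, but CDN1163 can greatly slow Ca²⁺ clearance, inflating area and possibly peak height.

1. Enter peak minus baseline as a percentage of the same-plate vehicle mean, so that slowing cannot distort the scale.
2. Record for two to three minutes, because half-decay may approach a minute.
3. Time every well's fall from peak to half-height, because amplitude alone hides impaired clearance.
4. Provisionally mark times above twice vehicle as confounded, since SERCA activation need not prolong decay.
5. Check CDN1163's decay in each batch, because the evidence comes from mouse HL-1 cells.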